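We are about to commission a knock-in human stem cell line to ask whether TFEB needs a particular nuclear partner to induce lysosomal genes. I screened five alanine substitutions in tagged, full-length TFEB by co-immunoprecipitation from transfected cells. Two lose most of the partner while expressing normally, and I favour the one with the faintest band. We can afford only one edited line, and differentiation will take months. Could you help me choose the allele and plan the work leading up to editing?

Hold the order until you know why those two mutants lose the partner. Phosphorylation at S211 promotes 14-3-3 binding and keeps TFEB in the cytoplasm. If a substitution increases that phosphorylation, it could give your faintest band with the binding surface intact. Your edited cells would then have generally inhibited TFEB, and you would wrongly attribute their phenotype to one missing interaction. How often substitutions act this way is unknown, but you can check yours with plasmids.

First, confirm which residue corresponds to S211 in your isoform. Make S211A alone and add it to each of the five candidates. Including wild type and the existing singles, you will have twelve constructs. This pairing is the most valuable work you can do before editing.

Second, run all twelve together under the same feeding conditions, because nutrients affect this site. Blot the precipitates for TFEB, partner and phospho-S211, with S211A serving as the negative control for the phosphosite antibody. TFEB has other regulatory sites, including S142, so follow up any whose phosphorylation increases as binding declines.

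Third, normalise partner and phosphorylation to captured TFEB. Measure each single against wild type and each double against S211A, which may bind more simply because more of it reaches the nucleus.

Fourth, choose an allele that binds poorly on both backgrounds, preferably with normal phosphorylation as a single mutant. Reject one that gains phosphorylation and binds again when S211A is added. Partial rescue suggests a possible mixed defect, which would also make your line hard to interpret.

Finally, check the chosen mutant's folding, nuclear entry and binding to a second partner. Measure target gene induction as a separate readout, because binding and function need not move together. Then edit in the candidate substitution alone, leaving S211 intact. If neither allele qualifies, screen more residues in the same paired way before spending the money.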